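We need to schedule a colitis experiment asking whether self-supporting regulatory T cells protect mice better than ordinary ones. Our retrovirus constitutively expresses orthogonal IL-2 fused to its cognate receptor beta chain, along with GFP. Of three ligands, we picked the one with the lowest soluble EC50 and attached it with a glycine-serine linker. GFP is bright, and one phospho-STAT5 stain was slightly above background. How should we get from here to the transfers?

Reopen the choice of construct before committing mice. With a permanent tether, the most potent soluble ligand can leave cells close to starvation, while a much weaker one sustains them. A negative colitis result could then mean only that your cells never supported themselves. Neither GFP nor one stain excludes this.

1. Clone all three ligands, adding an attenuated, selective variant if none is weak. Even one approaching a hundredfold higher EC50 deserves a place, and may well lead.

2. Model the gap between termini and combine each ligand with several linkers. For about 41 Å, try 15–26 residues. Include CD25-derived and glycine-serine types, since ligands can prefer different ones.

3. Remove cytokine, keeping starved and fed controls. Stain phospho-STAT5 at 15–18 hours after transduction and around day three.

4. Examine GFP-negative cells in those wells, and reject fusions that activate them.

5. Rank by the GFP-positive fraction on withdrawal day five divided by that on day one. Require enrichment above a GFP-only control, backed by Bcl-2 and dye dilution. This result should drive the choice.

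6. Investigate failures before increasing affinity. A fading early peak with Socs2 and Cish induction suggests feedback. Low signal throughout, with transgene RNA present and neither gene induced, suggests an upstream block. Compare surface with total fusion protein. Premature receptor internalization and degradation is a plausible but untested cause.

7. Verify that the winner responds to native IL-2 and other common gamma-chain cytokines. Restrict it to regulatory cells, because it can make autoreactive conventional T cells more damaging. Foxp3 knock-in can do this in cultured mouse cells, but verify restriction in your animals.

Then schedule transfers comparing the winner with GFP-only regulatory cells. The evidence for reversed rankings is slim and identifies no ideal affinity, so keep your current construct if it wins.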